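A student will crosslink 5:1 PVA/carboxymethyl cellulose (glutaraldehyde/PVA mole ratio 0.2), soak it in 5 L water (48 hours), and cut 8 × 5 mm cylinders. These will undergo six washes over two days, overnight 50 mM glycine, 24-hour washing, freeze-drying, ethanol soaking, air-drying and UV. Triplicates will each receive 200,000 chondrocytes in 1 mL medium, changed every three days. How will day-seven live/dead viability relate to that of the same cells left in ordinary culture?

Let's follow the glutaraldehyde first, since it is the ingredient most able to kill cells. Each cylinder is about 0.25 mL. If we count the ratio per PVA repeat unit, we might start with a few hundred millimolar, as a rough estimate. Much becomes acetal crosslinks, which are stable at culture pH. Some attaches by one end, and some remains free.

Where does the free portion go? A small molecule diffuses out of a gel this size over hours, so the 5 L soak and six washes over two days give it plenty of time, along with any acid catalyst. Even if we assume 10 mM remains after soaking and each wash removes only three quarters, we reach a few micromolar. Glycine then caps free and tethered aldehydes, and the next wash removes excess glycine and soluble products. Ethanol leaves during air-drying, and UV is over before the cells arrive. With further dilution into medium, we should be well below the roughly micromolar to tens of micromolar range where toxicity becomes a concern.

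Now we follow the 200,000 cells. Some enter the pores as the dry scaffold swells, while others run off onto the well or leave with medium changes. PVA and carboxymethyl cellulose are poorly adhesive, but chondrocytes tolerate being rounded and clustered, and this number needs little oxygen and is adequately fed by 1 mL every three days. At staining, we lose some detached dead cells, as we also do in ordinary culture. Our final percentage therefore describes retained cells, and poor retention would mainly lower the count.

So we expect high day-seven viability, close to that of ordinary culture, with mostly green cells and few red ones. The scaffold cells will probably be rounder, more clustered and fewer, which would not by itself indicate toxicity.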